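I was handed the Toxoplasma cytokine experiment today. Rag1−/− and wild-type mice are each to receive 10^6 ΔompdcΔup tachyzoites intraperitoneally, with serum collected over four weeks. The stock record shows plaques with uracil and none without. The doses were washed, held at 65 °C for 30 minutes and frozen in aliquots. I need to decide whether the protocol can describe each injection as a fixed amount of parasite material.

When would the amount fail to stay fixed? A live auxotroph can scavenge traces of nutrient and divide without reverting. This strain needs only about 1 µM uracil to start, and a live dose this large can kill Rag1−/− mice in two to three weeks. For live injections, I would want a uracil titration beside a strain these mice tolerate, such as cps1-1.

But these aliquots spent half an hour at 65 °C, which kills tachyzoites. Dead parasites cannot use uracil, however much the mouse provides. Their rescue threshold has no bearing on this experiment, and measuring it would change nothing.

I will therefore go ahead in the ordinary way. I will take the dose from the count made before heating, mix each thawed aliquot well and use one batch for both genotypes. The routine batch viability check, vehicle controls and welfare monitoring stay as they are, as does the four-week bleeding schedule. The protocol will describe the dose as a fixed 10^6 tachyzoite equivalents.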